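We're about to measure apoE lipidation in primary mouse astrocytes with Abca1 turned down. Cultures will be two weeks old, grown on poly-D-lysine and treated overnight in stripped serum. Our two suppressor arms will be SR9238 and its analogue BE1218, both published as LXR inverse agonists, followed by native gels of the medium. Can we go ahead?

I'd add a pilot, because your arms take their meaning from the compounds' classification. Molecules with the same label and backbone can steer a receptor in opposite directions, probably by attracting different coregulators.

In an astrocytoma ABCA1 reporter, SR9238 and GSK2033 suppress, but BE1218 partially activates. That evidence is narrow and conflicts with earlier reports, so for primary cells it is only a suspicion. If it carries over, your arms could disagree, and you might wrongly dismiss Abca1's role.

Let your astrocytes assign the direction. Titrate each ligand up to 1 µM in your medium, with vehicle and T0901317, measuring Abca1 mRNA and viability. Subtract vehicle and divide by the maximal T0901317 increase. Coactivator recruitment to LXRβ would support an inducer assignment, but call an arm suppressed only if its value is negative at your working dose.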